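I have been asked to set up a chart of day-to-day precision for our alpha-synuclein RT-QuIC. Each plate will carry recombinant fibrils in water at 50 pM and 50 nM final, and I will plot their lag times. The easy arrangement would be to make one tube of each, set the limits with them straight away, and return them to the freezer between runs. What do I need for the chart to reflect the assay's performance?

Above all, I need controls with the same history on every plate, and those two tubes would gain a thaw each run. In at least one assay of this kind, a single freeze markedly shortens the lag of fibrils in water, and five cycles shorten it more. I could end up charting my own handling as drift. The low control would be most exposed, so I couldn't fix both with one adjustment.

I can either dilute fresh each time or use single-use dilutions all frozen once. I know of no evidence that either is better, but the baseline must be handled like every later point.

Before trusting frozen dilutions, I'll halve both controls and freeze and thaw one half, with identical tubes, mixing and time unfrozen. Triplicates will share a plate with unseeded wells. If the gap exceeds replicate scatter, I'll confirm it another day and stay with fresh preparation. Otherwise I can allow one freeze and occasionally compare stored aliquots with fresh ones.

I'll start the chart with daily dilutions from single-use, snap-frozen stock at −80 °C, and set its limits from several days of those runs.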